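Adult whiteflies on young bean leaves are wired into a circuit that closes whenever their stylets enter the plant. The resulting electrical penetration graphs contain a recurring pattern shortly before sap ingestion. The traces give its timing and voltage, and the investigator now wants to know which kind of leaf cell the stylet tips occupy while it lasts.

Pour liquid nitrogen on the upper leaf face while the whitefly hangs below. This follows from how the observation is made.

A waveform fixes a moment, but only the stylets mark the cell. They must therefore stop moving and stay embedded. A direct stream should cool the insect fastest, yet it tends to sweep the body away, dragging the stylets out. A thin blade deflects that stream while letting the insect freeze.

1. Strap the attached leaf to a rotatable holder with an access hole. Anchor the gold tether to a contact on the holder so that everything turns together.
2. Let the insect grip the upturned underside, then invert gently, leaving room to pour. Confirm that any ongoing waveform persists.
3. With suitable equipment, hold the nitrogen under vacuum for several minutes until it freezes, and use it within about 15 seconds of release. This should reduce insulating boiling. Otherwise, test ordinary nitrogen.
4. Pour during the target pattern, still recording, and immediately cover the leaf with powdered dry ice.
5. Sever it into 95% ethanol at −78.5 °C. Allow at least two days there and one at −20 °C, then warm it slowly in a foam box.
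6. Search the underside in ethanol using a stereomicroscope and transmitted light. Include leaves without insects, since stylets can remain.
7. Dissect from above to the phloem, removing the xylem, and only then excise about 50 mm² for staining and confocal imaging.
8. Verify that the pattern lasted until freezing and the tips are visible. Score unidentifiable cells as uncertain.

If a fraction p retains stylets, N specimens require about N/p freezes. For aphids, p is one third to one half, giving 2N to 3N before dissection losses. The shielding benefit is unmeasured and rests on experience with small aphids on thin melon leaves, so pilot it with whiteflies, checking retention and tissue preservation. Thick tissue may freeze too slowly.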